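Anyone who uses morpholinos, synthetic molecules that make cells skip an RNA segment, would expect their effect to peak within days. In mature lab-grown retina it can instead climb for weeks, possibly because entry and RNA replacement are slow. An early test tempts people into toxic doses.

The drug MG132, added as chromosomes separate, halts division in some human cells. Fly S2 cells carry on, probably because they absorb it slowly, and need dosing half an hour to an hour beforehand. In each case, timing taken from quicker cells disguises a working reagent as a dud.

**Exercise**

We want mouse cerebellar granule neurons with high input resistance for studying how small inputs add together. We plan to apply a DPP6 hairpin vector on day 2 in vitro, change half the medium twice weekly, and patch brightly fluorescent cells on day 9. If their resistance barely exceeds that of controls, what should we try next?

**Solution**

The verdict would rest on one early look, which cannot distinguish a slow response from none. The hairpin stands where the morpholino and MG132 stood, and we risk discarding it, or raising its dose, needlessly.

The fly remedy may not transfer, however. Nobody has separated the contribution of neuronal age from that of hairpin exposure, so transducing sooner is no assured substitute for waiting.

Try older cultures first. On limited evidence, these neurons remain electrically unsettled at days 8–10, and DPP6 knockdown lowers resting conductance much more once they stabilise, at about two weeks. Keep the dose, maintain spare coverslips, and record on days 14–18. Check first that controls fire repetitively, with resting potential and input resistance steady across days.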